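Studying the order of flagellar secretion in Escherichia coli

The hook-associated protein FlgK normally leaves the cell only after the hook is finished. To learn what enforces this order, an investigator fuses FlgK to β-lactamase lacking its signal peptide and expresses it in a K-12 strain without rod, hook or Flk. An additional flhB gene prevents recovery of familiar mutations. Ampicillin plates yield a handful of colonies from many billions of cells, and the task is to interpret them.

Such colonies arise whenever a mutation delivers the enzyme to the periplasm. With recessive flhB changes hidden, two rare causes stand out, and a search for regulators misses both. Mutations in secY, called prl, admit the unmodified fusion to Sec and may explain about half the colonies. Partial defects in the FliP–FliQ–FliR pore let FliK trigger late export without a structure to measure, probably by slowing its transit.

Separate the two by deleting fliP. Persistent resistance calls for sequencing secY and checking for an acquired signal peptide. Lost resistance calls for sequencing fliQ, fliP and fliR in the original isolate. A pore mutant should become sensitive upon either fliK deletion or flk restoration. It will usually, but not always, show lowered ampicillin MICs with FlgE-Bla and FliK-Bla in a rodless background. When a recessive allele recurs, supply its wild-type gene and select afresh.

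These expectations come from limited work with FlgM in Salmonella, so let the deletion test establish the proportions for another species or substrate.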